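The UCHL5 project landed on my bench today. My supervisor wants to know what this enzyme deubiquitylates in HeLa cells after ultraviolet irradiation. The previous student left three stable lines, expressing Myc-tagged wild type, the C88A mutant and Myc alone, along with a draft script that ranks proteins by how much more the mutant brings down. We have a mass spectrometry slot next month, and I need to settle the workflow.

What does that script assume? It takes for granted that killing the enzyme makes substrates stick. But a Cys-to-Ala mutant can hang on to free ubiquitin, which may keep substrates from docking, and then my best candidates would sink to the bottom. The case for this is slim, resting on blots of one related enzyme, so I will run all three lines and make wild type my main bait.

First I need extracts that keep their ubiquitin. I will use 0.5% NP-40 with 20 mM N-ethylmaleimide, let Benzonase work in low salt, and go to 300 mM NaCl for extraction and washes.

Before our slot, I will blot a small pulldown for ubiquitin, stopping the gel early to keep 8–17 kDa. A smear near the top would fit a working trap. Heavy mono- or di-ubiquitin in just the C88A lane would suggest a plug, and I would press on with wild type.

The change that matters most is in the script. It must ask separately what wild type enriches over Myc and what C88A enriches over Myc. Passing either, at twofold and a 5% false discovery rate, earns a place.

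Only then will I compute log2(C88A/wild type), adjusted for bait levels. A positive number hints at trapping, a negative one hints that binding needs an intact or free active site, and zero rules nothing out. I must not let blank C88A values delete proteins that wild type recovers every time. If the mutant looks plugged, I will chase those first.

Next come reverse and endogenous immunoprecipitations, with ethidium bromide for DNA binders in case DNA is the link. For catalysis, I will purify ubiquitylated candidates from irradiated cells, wash with 1 M NaCl, add recombinant enzyme or tag alone, and probe for ubiquitin. A knockout will not settle it, since losing UCHL5 might also prevent the ubiquitylation I am trying to watch.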